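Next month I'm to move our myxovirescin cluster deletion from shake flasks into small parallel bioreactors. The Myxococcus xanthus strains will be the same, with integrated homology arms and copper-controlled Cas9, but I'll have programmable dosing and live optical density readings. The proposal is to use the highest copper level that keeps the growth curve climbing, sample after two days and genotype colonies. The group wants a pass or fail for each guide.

A quick pass-or-fail table from that run could condemn guides that are able to make the deletion. Tuning copper to protect the growth curve keeps me below roughly 35–45 µM, where continuous induction nearly stops growth. Some guides that produce nothing under long, mild induction do produce deletions after a few hours far above that level. Presumably the cells get more Cas9 and escape drawn-out damage, but my decision doesn't depend on that being the reason. Rescue has only a slim record, even at this cluster, so I'll build a check into the run.

First I'll find where growth stops for our strain in these vessels, since our threshold could differ. Then, for any guide facing a fail, I'll grow one inoculum without copper and share it among three reactors. The first gets no copper. The second gets the mild treatment, 25 µM for 48 hours, provided that permits growth. The third gets 200 µM for a single generation, about 4 hours. I must stop the controller from diluting that vessel if its growth curve flattens.

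At the end of each treatment, I'll collect cells and plate them on copper-free agar. Optical density won't tell me how many are alive, and I have no dependable figure for survival after the pulse, so I need viable counts and lots of plates.

I'll genotype about 300 colonies from each reactor by PCR. A good guide should give around thirty deletions under mild induction, whereas a rescued one would give only about three to six after the pulse. Counts that small can differ by accident, so I'll run the whole comparison again from a new inoculum.

Too few survivors will mean no verdict yet and another run with less copper or less time. A higher deletion fraction with enough survivors will earn a pass, with the pulse written into that guide's dosing program. Enough survivors and still no deletions will mean a fail, and I'll replace the guide.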